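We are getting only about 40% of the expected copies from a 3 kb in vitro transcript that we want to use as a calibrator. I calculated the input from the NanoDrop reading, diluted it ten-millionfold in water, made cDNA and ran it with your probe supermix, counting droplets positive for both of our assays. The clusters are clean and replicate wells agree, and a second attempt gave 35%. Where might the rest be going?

My best bet is incomplete reverse transcription. A double positive needs one cDNA spanning both assay sites, apart from chance pairings, and 35 to 40% is plausible for that over 3 kb.

Check each assay's concentration separately in your existing data. If either is well above the double-positive figure, you have partial cDNAs or broken RNA. With oligo(dT), an excess of the 3′ target suggests early stopping, while random primers separate the sites even on intact RNA. Try a one-step RT-ddPCR kit, which partitions the RNA first. Alternatively, use a processive enzyme such as SuperScript IV with a single gene-specific primer just downstream of the 3′ assay.

Either route can make intact RNA look broken, and results vary between labs. To check yours, divide the software's linkage concentration, which corrects for chance pairings, by the mean concentration of the two targets. Compare that with the same stock's intact fraction by capillary electrophoresis.

If both assays are equally low, suspect loss on plastic during dilution in water. Make a fresh series in low-bind tubes with low-EDTA TE and about 10 to 50 ng/µL carrier RNA, and run it beside a water series.

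The starting figure may also be high, since the NanoDrop counts leftover nucleotides, template and short transcripts. Recheck by Qubit or RiboGreen, look for a single band on a denaturing gel, and repurify if needed. Include a no-RT control for template DNA.

If a consistent shortfall remains, assign the calibrator its measured value and state the RT method, because conversion is rarely complete. Store it concentrated in single-use aliquots at −80 °C.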